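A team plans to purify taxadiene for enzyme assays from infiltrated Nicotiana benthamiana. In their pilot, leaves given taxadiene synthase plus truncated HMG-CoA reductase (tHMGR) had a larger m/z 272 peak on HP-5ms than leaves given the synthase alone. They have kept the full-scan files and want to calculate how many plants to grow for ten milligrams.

**Can that peak set the plant count?**
Not yet. HMGR, particularly tHMGR, raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. They could grow far too few plants.

**How would they recognize it?**
They should look for m/z 218, 203, 175 and 147 on the peak's leading edge, and express tHMGR without the synthase. A peak in those leaves is not taxadiene.

**Which yield belongs in the calculation?**
They should separate the compounds chromatographically, quantify taxadiene alone, and divide ten milligrams by the recoverable amount per plant.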